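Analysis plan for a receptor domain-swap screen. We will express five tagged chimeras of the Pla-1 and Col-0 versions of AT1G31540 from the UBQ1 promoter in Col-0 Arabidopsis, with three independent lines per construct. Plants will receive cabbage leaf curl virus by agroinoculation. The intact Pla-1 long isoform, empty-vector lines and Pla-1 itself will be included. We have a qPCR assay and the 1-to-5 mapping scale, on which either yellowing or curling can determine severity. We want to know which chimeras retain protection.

Every plant will receive two scores, one for yellowing and one for curling, and no chimera will be required to match Pla-1. Even the intact long-isoform construct leaves Col-0 nearly as curled as susceptible controls, although it greatly reduces yellowing and lowers viral DNA about tenfold or more through two weeks. On the mapping scale, a green plant with established curling scores 3, so an active chimera could be classed as a failure.

1. We will grow about ten plants per line at 20°C with 8-hour days, together with mock-inoculated plants of each line. Infected empty-vector plants will be the reference for every test.

2. Each symptom will be rated 1 when absent, 2 when very mild, 3 when established in at least two leaves, 4 when more widespread, and 5 when severe almost throughout.

3. Ratings will be taken on days 10, 14 and 28, because slight curling differences can disappear by two weeks and protection from yellowing weakens by four. Each symptom will have its own Mann–Whitney comparison.

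4. Young leaves and shoot apices will be sampled on days 8 and 14 for qPCR with a plasmid standard curve. Load will be expressed as copies per picogram of total DNA, and fold reduction as control load divided by line load.

5. Protective constructs will be retested by bombardment to rule out blocked delivery.

6. Apparently inactive constructs will be checked for splice isoform and protein. The short isoform does not protect, and a transcript does not guarantee detectable protein.

Where symptoms diverge, improvement with lower load will be read as partial resistance, and improvement with unchanged load as suggesting tolerance. Curling in mocks will put the transgene under suspicion. A chimera will be listed as conferring resistance when independent lines show less virus and a reduction in at least one symptom.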